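A test that holds conditions constant favours the candidates best suited to those conditions. Consider lipid A, which chemists cut from a bacterial surface molecule with mild acid before analysing it. A treatment that works for several strains can leave another's molecules mostly intact, possibly because the attached sugars differ. That strain yields little, although it has plenty to give.

Plant scientists face something similar with pectate lyases, enzymes that soften tissue by breaking down cell walls. Their preferred acidities range so widely that a common buffer can all but silence a capable one. The chemistry differs, but in both cases a poor fit to the protocol looks like a poor specimen.

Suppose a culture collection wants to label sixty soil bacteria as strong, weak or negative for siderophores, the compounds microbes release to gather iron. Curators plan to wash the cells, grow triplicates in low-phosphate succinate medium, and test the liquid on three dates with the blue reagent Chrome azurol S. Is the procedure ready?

Sixty different metabolisms are being offered one meal, and some are likely to respond better than others. The medium stands where the acid treatment and the buffer stood, so the catalogue risks permanently labelling good producers as weak or negative. Unlike acid strength, though, food cannot simply be turned up until it works. Different kinds must be tried.

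Relying on one carbon source is known to hide producers. One *Rhodococcus* makes abundant siderophore on glucose and almost none on succinate, while one *Pseudomonas* behaves the opposite way. The curators should run succinate and 20 mM glucose side by side, with 5 mM benzoate where practical.

Their low phosphate, meant to prevent interference with the reagent, can also shrink yields almost threefold. They should try full strength, about 70 mM, on several strains and adopt it if it gives more, diluting both culture liquid and medium blank fivefold with water. Each label should report the strain's best result and the medium that gave it.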